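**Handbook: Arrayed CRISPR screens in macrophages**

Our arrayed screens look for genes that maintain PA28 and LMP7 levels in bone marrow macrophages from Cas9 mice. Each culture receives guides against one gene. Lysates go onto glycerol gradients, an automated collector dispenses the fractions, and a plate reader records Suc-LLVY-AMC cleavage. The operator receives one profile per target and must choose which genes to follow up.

Call hits from blots of both proteins. Ranking by fluorescence can discard real hits, because PA28 loss may barely alter the peak and standard β5 takes the place of missing LMP7.

1. **Calibrate before screening.** Take replicate wild-type, PA28-deficient and LMP7-deficient cultures through the steps below. The PA28 evidence is limited, and reports variously associate LMP7 loss with lower, unchanged or higher cleavage, for unknown reasons. Only local controls show what holds here.
2. **Lyse gently.** Freeze and thaw in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol to preserve complexes. Reserve some lysate for blotting.
3. **Load equal protein so that profiles are comparable.** Spin 20–40% glycerol gradients containing ATP and magnesium at 280,000 g for 20 hours.
4. **Measure relative activity.** Incubate fractions with about 100 μM substrate for 30 minutes at 37°C. Find the control peak, expected near 31–33% glycerol, and divide each sample's summed peak signal by the control sum. Base thresholds on the separation and scatter from step 1, since no fold change can be assumed.
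5. **Blot every sample for PA28 and LMP7.** This step matters most, so include cultures with ordinary profiles. PA28β in unfractionated lysate is a reasonable marker, but it can overlook selective PA28α loss or failed docking.
6. **Read the bands first.** Weak PA28 with a nearly normal peak indicates PA28 depletion. Weak LMP7 indicates depletion whatever the activity. If PA28 and the peak both fall clearly, suspect a further defect.
7. **Check the shortlist.** Blot core α-subunits, because scarce cores, as well as inhibition, can reduce cleavage. Examine assembly on native gels probed for α4, Rpt6 and PA28β.

Incomplete or recent editing may have smaller or different effects than an established knockout, so do not require hits to match the control profiles.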